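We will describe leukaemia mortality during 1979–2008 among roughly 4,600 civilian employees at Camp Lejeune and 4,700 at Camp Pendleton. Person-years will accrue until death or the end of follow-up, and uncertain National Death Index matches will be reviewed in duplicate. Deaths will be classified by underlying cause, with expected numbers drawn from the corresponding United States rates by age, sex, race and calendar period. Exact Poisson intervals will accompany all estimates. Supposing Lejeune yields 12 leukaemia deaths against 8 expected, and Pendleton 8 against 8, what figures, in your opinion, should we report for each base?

If these figures proved wrong despite your checks, I would look first for deaths that never produced a candidate match. Duplicate review cannot see those, and the people concerned would keep accruing person-years, lowering the ratio. With good identifiers, though, the National Death Index misses only a few percent of deaths. That amounts to less than one leukaemia death per base, far smaller than the Poisson uncertainty.

Leukaemia recorded only as a contributing cause would also be omitted, but the national rates use the same underlying-cause rule, so your comparison remains like for like. Workers also tend to be healthier than the general population, but this is usually modest for leukaemia and affects interpretation without changing the calculation.

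I would report Lejeune as 12 observed against 8 expected, with a standardized mortality ratio of 1.50 (exact 95% interval 0.78–2.62). For Pendleton, report 8 against 8, with a ratio of 1.00 (0.43–1.97). Lejeune's mortality is an estimated 50% above the national expectation, but is compatible with both no excess and more than a doubling. Pendleton's matches expectation, also imprecisely. These counts do not establish a difference between the bases.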